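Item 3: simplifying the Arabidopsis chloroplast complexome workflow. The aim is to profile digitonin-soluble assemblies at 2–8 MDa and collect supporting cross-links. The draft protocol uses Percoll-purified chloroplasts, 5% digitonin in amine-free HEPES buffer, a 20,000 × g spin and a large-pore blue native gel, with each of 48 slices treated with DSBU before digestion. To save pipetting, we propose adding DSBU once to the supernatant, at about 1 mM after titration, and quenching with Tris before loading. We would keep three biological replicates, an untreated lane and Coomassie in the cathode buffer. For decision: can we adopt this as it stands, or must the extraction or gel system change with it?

Mass spectrometry of the slices registers which peptides occur at each migration distance and which residues DSBU has joined. The intended reading is that comigrating proteins belong to one digitonin-soluble assembly, with cross-links supporting their proximity. Moving the reaction ahead of the gel preserves that reading if DSBU works in the supernatant, the treated complexes still separate, and the treatment does not create assemblies that pass for native ones.

The chemistry is compatible. DSBU reacts mainly with primary amines, and neither the stated HEPES buffer nor digitonin supplies them. Even at 5%, the detergent's hydroxyl groups are weak competitors, and consumption by the extract itself is accommodated by titrating the dose. Percoll purification limits material from other compartments, while the spin removes large debris before the reagent is added. Tris then ends the reaction, so linking cannot continue as proteins become concentrated on entering the gel.

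Separation should also survive. Modifying lysines removes some positive charge and adds a little mass, but bound Coomassie supplies much of the charge that drives migration, and the dye remains in the cathode buffer. The large-pore gel is already intended for intact particles of 2–8 MDa, whose dimensions change little when their subunits are tied together.

The substantial new assumption is that cross-linking in a mixture does not join separate particles. Abundant Rubisco or photosystems could occasionally be coupled on collision and appear at higher mass. A titrated dose near 1 mM limits that risk, and the retained untreated lane tests it directly. A species found only after treatment would be recognizable as dependent on cross-linking, while general aggregation would show as smearing or loss into the well. Three biological replicates establish whether the profiles recur. Incomplete solubilization is no new objection, since extraction precedes the altered step and the aim is expressly limited to soluble assemblies.

Each link is thus supported by the chemistry or covered by an existing control. Adopt the single DSBU addition as proposed, keeping the extraction and gel system unchanged.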